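On a quick reading, I'd have called a T cell receptor chain useless if cells carrying it didn't multiply against a tumour. Yet some such chains enable killing perfectly well. Division possibly needs extra stimulation that tumour cells barely supply. My general note is that a test demanding more than the activity itself throws away real positives.

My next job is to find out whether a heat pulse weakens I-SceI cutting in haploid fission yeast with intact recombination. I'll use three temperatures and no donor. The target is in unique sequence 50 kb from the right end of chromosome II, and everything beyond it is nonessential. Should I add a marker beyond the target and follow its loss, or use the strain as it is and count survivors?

Counting survivors has the same weakness. Cutting corresponds to recognising the tumour, and dying corresponds to dividing, the further response that I'd be taking for granted.

The analogy only raises the doubt, but the outcome at this locus is known. The tip goes, degradation travels roughly 19 kb inward, and a repeat recombines to pick up a new end. Nearly all cut cells form colonies. Unless heat disrupts that healing, I'd see almost no enzyme-dependent killing, and could miss a large effect of heat on cutting.

Survival won't report cutting, so I'll add the marker. I'll induce without selecting for it, recover colonies on noninducing medium, replica-plate, and subtract uninduced loss at each temperature. PCR will distinguish deletion from silencing. Induction must be brief, since an efficient enzyme can cut most sites within 40 minutes. Heat might also alter repair, so I'll check that marker loss tracks cutting by quantitative PCR across the site.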